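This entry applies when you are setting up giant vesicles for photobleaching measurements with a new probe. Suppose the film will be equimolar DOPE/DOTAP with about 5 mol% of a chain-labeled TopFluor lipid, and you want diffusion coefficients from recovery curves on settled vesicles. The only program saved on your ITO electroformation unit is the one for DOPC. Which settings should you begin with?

Begin cold. With head-labeled TopFluor-DOPE at this loading, uncooled DOPE/DOTAP gives no usable vesicles, even with plasma cleaning and a stronger, faster field, so the saved program is a poor starting point. Your chain-labeled version can form giant vesicles, and cooling is a sensible default although it has not been shown to be essential. Use plasma-cleaned slides, maintain 3 ± 1 °C for three hours, and exceed the DOPC frequency and amplitude. If few vesicles settle, increase the amplitude in the next cold run. When enough settle, start bleaching at room temperature.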